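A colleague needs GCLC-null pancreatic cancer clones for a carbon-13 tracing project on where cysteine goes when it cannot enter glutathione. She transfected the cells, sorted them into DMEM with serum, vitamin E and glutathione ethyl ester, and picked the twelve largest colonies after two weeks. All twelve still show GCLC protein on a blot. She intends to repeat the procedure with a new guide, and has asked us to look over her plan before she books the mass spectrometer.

The usual approach is to block ferroptosis and supply a permeable glutathione ester, but it probably loses the very cells she wants. GCLC-null pancreatic cells succumb mostly to apoptosis, without accumulating lipid peroxides, and the ester cannot be relied on to rebuild their glutathione. Picking the biggest colonies further favors cells that retain GCLC. Her guide may be fine.

The decisive change is the medium. Each 100 mL should receive 92 mg of plain reduced glutathione, freshly dissolved in water, and 182 µL of 55 mM β-mercaptoethanol, giving 3 mM and 100 µM. Both must be there from sorting onward, including routine culture. Adding them at transfection and renewing them every two to three days are reasonable but untested precautions.

She should then wait for the small stragglers and establish their status by sequencing and immunoblotting. Depleted glutathione in the extracts is expected even when this medium is working.

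Tracing may tempt her to simplify the recipe. A short pilot would mislead her, since glutathione alone carries cells through four days while producing next to no colonies. Whether β-mercaptoethanol alone suffices is unknown. Any simpler maintenance medium must match the combination for colonies at days 10 and 17, from 1,000–3,000 knockout cells per 60 mm dish.

Not every lab sees the same behavior, so she should also follow viability and BODIPY C11 oxidation for 96 hours after washout. The arms are no addition, both supplements, 10 µM vitamin E, 20 µM Q-VD-OPh and a ferroptosis-positive control. The supplements should protect completely, Q-VD-OPh partly, and vitamin E not at all. Should peroxides increase and vitamin E save the cells, she needs ferroptosis protection as well.

Only then should she trace, with parental cells in identical medium, remembering that added glutathione is a potential source of unlabeled cysteine. Without support, most knockouts die within three or four days, and she would be profiling dying cells.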